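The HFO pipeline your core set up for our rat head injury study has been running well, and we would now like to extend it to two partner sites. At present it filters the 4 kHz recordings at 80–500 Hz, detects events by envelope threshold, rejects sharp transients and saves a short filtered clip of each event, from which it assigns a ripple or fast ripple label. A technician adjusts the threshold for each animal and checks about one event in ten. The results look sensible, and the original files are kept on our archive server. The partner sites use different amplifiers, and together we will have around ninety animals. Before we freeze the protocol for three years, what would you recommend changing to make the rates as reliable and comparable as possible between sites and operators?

First, classify and review events from the unfiltered signal, saving about a second around each. Filtered clips can make spike ringing and gamma look like HFOs, so require a distinct spectral peak above background. Search from well below 80 Hz, handling mains noise first, and count peaks under 80 Hz separately, since gamma bursts can survive filtering and transient rejection and inflate ripple rates.

Second, replace manual thresholds with one automatic rule, such as five robust standard deviations above each channel's baseline. Tune it on your archive, then reprocess every animal.

Standardize electrodes, referencing and sampling, and play the same test signals through every amplifier to compare noise and response up to 500 Hz. Report rates per artifact-free minute of NREM sleep at matched times after injury, with shams at each site.

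Before freezing, have all sites blindly score a shared set, including rejected events and unmarked stretches. Repeat that yearly, and keep continuous raw files everywhere.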